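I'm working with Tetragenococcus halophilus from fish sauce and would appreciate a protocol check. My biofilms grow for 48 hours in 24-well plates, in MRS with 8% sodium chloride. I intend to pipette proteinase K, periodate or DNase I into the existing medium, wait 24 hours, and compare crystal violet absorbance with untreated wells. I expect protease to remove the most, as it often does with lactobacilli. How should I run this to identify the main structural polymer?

Be ready for protease to raise your reading, and periodate too. Absorbance is roughly retained biomass multiplied by dye bound per unit biomass, and trimming surface proteins or sugars may leave a looser, attached layer that stains more heavily. DNA may be the scaffold even at 48 hours, and DNase can reduce staining despite salty spent medium. The evidence is narrow and the loosening mechanism unproven, but sensitivity in lactobacilli cannot settle the matter for your strain.

1. Extract matrix with cation exchange resin from biofilm and planktonic cells at matched density. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, which gives you more reason to consider DNA.

2. Run a time course and stain spare wells when dosing begins. If the film is still accumulating, your 24-hour treatment tests further development as well as removal.

3. Give each reagent a control containing its complete buffer, and prepare cell-free blanks for both. Check the protease stock for SDS, which can bind crystal violet.

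4. Photograph the stained wells before dissolving the dye. Wider coverage may reveal rearrangement.

5. Calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and test for change in either direction.

6. Read R below one as support for the target's role in building or retaining biomass. If R is near one, confirm that the reagent works in your spent medium before concluding anything. An R above one shows neither extra growth nor absence of the target.

7. Follow any increase with attached cell counts or confocal biovolume in parallel wells. Equal or less biomass points to altered dye binding, while more points to growth or better retention during washing.

Report the pattern for this schedule only, since dosing at inoculation or briefly treating washed films may give another answer.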